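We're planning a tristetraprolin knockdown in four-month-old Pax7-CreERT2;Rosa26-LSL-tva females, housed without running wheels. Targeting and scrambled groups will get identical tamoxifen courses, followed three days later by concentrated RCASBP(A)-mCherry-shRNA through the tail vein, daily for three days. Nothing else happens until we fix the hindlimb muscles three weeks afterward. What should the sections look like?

Best answer: People often worry about tamoxifen's effects on muscle, but identical courses mean that it can't by itself explain a difference between your groups.

The prediction really turns on using a reagent outside its favorite conditions. "Works poorly" is easily remembered as "never works", although an assay that scores individual cells needs only a modest number of successes. RCAS favors dividing cells, and few satellite cells divide in your mice, so you may be told to expect blank slides unless you injure them. Following that advice would cost you the experiment, because injury starts activation signaling within half an hour.

Concentrated RCAS, given repeatedly by vein, can label enough satellite cells in undamaged muscle to read a knockdown. A looser reliance on mitosis than murine leukemia virus has may be why. In the scrambled group, expect red single cells to be over 95% Pax7+ and under 5% MyoD+, with occasional red fibers. With tristetraprolin knocked down, look for roughly triple the MyoD+ fraction or more, and more red fibers per red single cell. High MyoD in controls would suggest unintended damage or activation.

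The evidence is thin and other labs' results are mixed, so try a few mice first, alongside injected animals lacking TVA. Count what proportion of all Pax7+ cells is red, and use that to set your dose and number of sections.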